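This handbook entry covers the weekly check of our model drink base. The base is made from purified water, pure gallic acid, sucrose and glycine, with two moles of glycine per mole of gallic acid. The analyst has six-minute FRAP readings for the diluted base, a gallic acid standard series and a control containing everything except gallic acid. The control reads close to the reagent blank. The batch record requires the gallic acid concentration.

1. Read the ingredient list for thiols, because a nearly colorless control does not rule out their interference. Cysteine or glutathione can respond weakly alone in FRAP yet roughly double a phenol's signal at twofold excess. Such mixtures need mercury(II) masking for phenolics, or CUPRAC for a total. Here the amino acid is glycine, which contains no sulfur, and nothing else supplies a thiol. The ordinary calibration therefore applies.

2. Subtract the reagent blank from the standards and the control from the sample. This removes background absorbance from each reading.

3. Fit a line to the standards and confirm that the sample lies within their range. Use readings taken at the same time and temperature, since both affect color development.

4. Subtract the intercept from the corrected sample absorbance, divide by the slope and multiply by the dilution factor. This gives the concentration in the original base.

5. Enter that value in the batch record. With no thiol to mask, adding mercury would only create toxic waste.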